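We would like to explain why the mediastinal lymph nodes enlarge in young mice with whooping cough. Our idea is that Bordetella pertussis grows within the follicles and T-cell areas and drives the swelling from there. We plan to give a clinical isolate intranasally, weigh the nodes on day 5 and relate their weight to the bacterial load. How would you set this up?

Most people would plot node weight against colonies and take a correlation as evidence of infection within the node. However, some pertussis strains with active toxin produce a hundred or more colonies per mouse on that day while showing up in sections only on the capsule or in adjacent tissue. Your explanation depends on a location that the plot cannot supply.

Weigh all the nodes, then divide them into matched sets for culture and microscopy. Stain the second set with bacterial antiserum, anti-B220 and anti-CD3. Survey each section from edge to edge, at several depths, tallying intact organisms in follicles, T-cell areas, the capsular rim and outside tissue.

A section of a swollen node may represent very little of its volume. Multiply the fraction you have imaged by the colonies per node, and section further if you would expect to meet only one or two bacteria.

If organisms are in the follicles or T-cell areas, go on to test whether they drive the swelling. If ample sampling puts them only at the rim or beyond, pursue explanations that do not require growth inside.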